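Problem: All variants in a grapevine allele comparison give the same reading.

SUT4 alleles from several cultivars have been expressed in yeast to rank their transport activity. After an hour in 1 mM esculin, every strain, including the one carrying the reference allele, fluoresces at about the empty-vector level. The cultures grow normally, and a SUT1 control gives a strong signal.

The only transporter giving a signal is the high-affinity one. SUT4 proteins generally need more substrate, and at 1 mM even a healthy one can be indistinguishable from empty vector. The SUT1 wells show that the reagents and reader work, but they cannot validate the negative wells. Establish uptake with the reference allele as follows.

1. Raise esculin to 8 mM, which is the change that matters most. Run 1, 2 and 4 mM alongside it, and inspect the solutions for precipitate. Include empty-vector cells at each level, since their fluorescence can also increase.
2. Make the solutions in 25 mM citrate or phosphate buffer at pH 5. Keep calcium low, because 50 mM calcium chloride is strongly inhibitory.
3. Resuspend each cell pellet in 200 µL of solution and shake at 30 °C for 60 minutes.
4. Spin for five minutes at 1,300 × g, wash twice with 200 µL of buffer, and resuspend for reading.
5. Measure fluorescence with excitation at 367 nm and emission at 454 nm, then divide by OD600. Select a concentration at which the reference allele repeatedly exceeds its matched vector control.
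6. Repeat with 20 mM sucrose present during uptake, and separately with glucose and sorbitol. Sucrose is in modest excess, so it may remove only about half the signal. The other two should have little effect.
7. Adjust pH once uptake is visible, bearing in mind that more acid can weaken it. Rank the alleles only after the reference passes these checks.

The starting conditions derive from limited evidence on potato SUT4, and reports from other laboratories are mixed, so let your concentration series decide whether they suit grapevine. Extra esculin is unlikely to rescue a protein that never reaches the yeast plasma membrane or does not accept the dye. Follow a persistent negative with a radiolabelled sucrose assay.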